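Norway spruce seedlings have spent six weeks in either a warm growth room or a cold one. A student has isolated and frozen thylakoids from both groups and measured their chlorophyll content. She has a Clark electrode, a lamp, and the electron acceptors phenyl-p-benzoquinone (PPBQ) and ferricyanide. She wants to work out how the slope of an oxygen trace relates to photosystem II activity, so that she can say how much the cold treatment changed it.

Begin with what the electrode senses, which is the balance of everything that adds or removes oxygen:

slope = P − U + D.

Here P is production by photosystem II, U is light-driven uptake, and D is drift. A dark baseline estimates D but says nothing about U, which needs light. The corrected slope is thus P − U.

Spruce thylakoids, like those of pine, have such an uptake, and artificial acceptors cannot be relied on to stop it. Comparing the groups gives

warm − cold = (P_warm − P_cold) + (U_cold − U_warm).

If cold strengthens uptake, as it does in pine, the second term masquerades as lost photosystem II activity. Wherever U exceeds P, the trace actually falls.

One slope cannot determine two unknowns, but U requires oxygen as a substrate, whereas P does not. Starting at zero oxygen therefore makes the early slope approach P. The procedure follows from this.

1. Put 0.5 mL of buffer (50 mM HEPES-KOH at pH 7.5, 5 mM MgCl₂, 100 mM sorbitol) with 250 µM PPBQ and 500 µM ferricyanide in the calibrated chamber at 10–12 °C.
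2. Close it and bubble nitrogen through a needle to zero oxygen.
3. In darkness, add 50 µg of chlorophyll as thylakoids. They carry oxygen, so continue bubbling back to zero, roughly 8–10 seconds.
4. Shut off the gas, seal without bubbles and immediately give 60 seconds of light.
5. Use the early straight segment, because accumulating oxygen revives U.

The rate in µmol O₂ per mg chlorophyll per hour is the drift-corrected slope (nmol/mL/min) × volume (mL) × 60 ÷ chlorophyll (µg). Both this and the 60-second yield remain net values.

Support for purging comes from Scots pine, so she should test matched spruce aliquots in air, where lower traces would reveal interference. Spruce thylakoids can also stick to the electrode membrane. In that event, membrane-inlet mass spectrometry with 10% H₂¹⁸O separates production (mainly mass 34) from consumption (mainly mass 32).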